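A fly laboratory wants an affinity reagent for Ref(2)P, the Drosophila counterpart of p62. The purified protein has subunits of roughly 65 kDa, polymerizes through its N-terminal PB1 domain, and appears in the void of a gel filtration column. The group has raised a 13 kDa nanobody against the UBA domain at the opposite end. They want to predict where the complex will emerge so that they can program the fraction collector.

An elution peak arises because smaller particles enter more pores and emerge later. Particles too large for any pore share the void.

For n subunits with fractional nanobody occupancy f, particle mass is M = n(65 + 13f) kDa. If binding changes the subunit count to n′, then

M(bound)/M(free) = (n′/n)(1 + 0.2f).

Predicting a larger complex silently assumes that n′ stays near n. Saturation adds only a fifth, whereas merely halving n gives a ratio of 0.6. Assembly can therefore dominate. A UBA nanobody can dismantle p62 oligomers with PB1 intact, although that evidence covers one binder and the fly protein needs its own test.

Elution also depends on shape, so locate the disassembled position by running a verified assembly-defective PB1 mutant. Titrate nanobody beyond the subunit concentration, keeping free binder well above its dissociation constant. Collect from the void through free nanobody, prioritizing fractions at and slightly before the mutant. Confirm full-length recovery on gels and fewer large particles by negative-stain microscopy. If assembly is lost, a degrader using this binder may require densely clustered targets.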